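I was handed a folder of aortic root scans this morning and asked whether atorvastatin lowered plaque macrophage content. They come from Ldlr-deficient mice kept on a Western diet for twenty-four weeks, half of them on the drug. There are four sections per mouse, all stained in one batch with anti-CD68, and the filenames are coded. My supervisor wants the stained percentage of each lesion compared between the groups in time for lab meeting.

Old lesions and a statin make me check the antibody first. With Mac-2 I would worry, since it labels only some macrophages, and statins enlarge that share enough to mask a fall in the total. These slides were stained for CD68, however, which detects the cells whether or not they carry galectin-3. The ordinary analysis will do. I will outline each lesion, apply one threshold throughout, average the positive percentage over each mouse's four sections, and then decode the files and compare groups with one value per animal.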